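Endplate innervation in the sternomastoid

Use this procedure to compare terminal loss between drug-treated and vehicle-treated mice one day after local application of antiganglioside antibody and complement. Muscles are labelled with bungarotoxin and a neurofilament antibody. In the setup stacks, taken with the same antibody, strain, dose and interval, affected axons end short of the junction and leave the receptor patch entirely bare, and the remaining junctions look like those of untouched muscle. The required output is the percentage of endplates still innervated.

Use the standard occupancy count. That count misleads when broken neurofilament lingers over endplates and continues to stain, as can happen within hours of anti-GM1 injury. The setup stacks show that affected junctions here are bare, so the presence of signal is an adequate measure of preservation.

1. Stain and image all groups together with identical settings, so that technical variation does not resemble terminal loss.
2. Code the files and outline at least 100 endplates per animal from bungarotoxin alone. This gives vacant junctions the same chance of selection as occupied ones.
3. Fix one neurofilament threshold using background and uninjured muscle. Nearly all uninjured endplates should be positive, which confirms that the stain worked.
4. Compute 100 × positive endplates / endplates examined for every mouse. Compare these values between groups, because junctions from one animal are not independent.
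5. Check that antibody deposition is comparable, since unequal exposure could mimic a drug effect.
6. Take fresh setup stacks if the antibody, strain, dose or interval changes, because clearance may then be less complete.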